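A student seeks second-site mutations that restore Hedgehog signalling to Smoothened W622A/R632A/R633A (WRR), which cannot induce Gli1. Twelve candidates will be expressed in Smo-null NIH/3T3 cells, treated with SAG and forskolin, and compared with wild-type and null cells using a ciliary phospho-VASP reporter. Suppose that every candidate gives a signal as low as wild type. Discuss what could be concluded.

The defect is defined by one assay, but its repair is judged by another. A mutant need not fail both, and if it already passes the second, its derivatives can pass without any repair. Here the defect is in transcription and the judge is ciliary phosphorylation, so the student risks claiming twelve rescues where there are none.

Rescue cannot be concluded. WRR itself can suppress the reporter while leaving Gli1 uninduced. The reason is unknown and reports from different laboratories are mixed, so unmodified WRR must be tested beside the candidates, at matched ciliary levels.

The student should also include A635S, designed to change the pseudosubstrate into a substrate, as the control for weakened suppression. Gli1 mRNA should then be measured in every line after 24 hours in 100 nM SAG, and only candidates that raise it above the WRR level should count as rescued.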